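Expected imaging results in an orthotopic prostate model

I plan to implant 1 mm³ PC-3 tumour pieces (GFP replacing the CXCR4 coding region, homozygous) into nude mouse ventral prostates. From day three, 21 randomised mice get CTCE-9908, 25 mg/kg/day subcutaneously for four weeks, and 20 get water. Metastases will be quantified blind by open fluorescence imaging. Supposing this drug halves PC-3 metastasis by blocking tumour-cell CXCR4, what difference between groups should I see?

At face value, treated mice should show about half the metastatic burden of controls. That requires the labelled tumours to retain CXCR4, however. An ordinary GFP insertion would probably leave the receptor intact, but yours replaces its coding region on both alleles, making these cells CXCR4 knockouts. Both groups therefore already lack the drug's target on their tumour cells, and both may metastasise less than parental PC-3. Host cells still express CXCR4, but any effect through them would be a different mechanism. To test yours, use PC-3 with GFP inserted elsewhere and confirm surface CXCR4. As designed, you should expect no difference between groups beyond chance.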